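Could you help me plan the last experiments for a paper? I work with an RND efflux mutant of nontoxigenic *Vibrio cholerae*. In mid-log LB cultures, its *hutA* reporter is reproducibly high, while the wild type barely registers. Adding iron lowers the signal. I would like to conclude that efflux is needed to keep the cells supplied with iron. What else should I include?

First, measure *irgA*, *tonB1* and *vibF* alongside *hutA* in four strains: the wild type, your mutant, and a *cpxR* deletion of each. Grow them identically and calculate each mutant-to-parent ratio with and without CpxR. This matters most because *hutA* is induced by the Cpx envelope stress response as well as repressed by Fur. Efflux loss activates Cpx in LB, apparently through retained vibriobactin, so I expect only *hutA* to rise, and only when CpxR is present.

Your iron result cannot settle this. Iron also turns off Cpx, presumably by repressing siderophore synthesis, and deleting *vibF* has the same effect. Reproducibility and a low baseline do not identify the regulator either.

Second, use a *cpxP* reporter to check that Cpx is active in your mutant.

Third, show that your reporters can detect iron limitation. Start with about 130 µM dipyridyl for an hour, with and without equimolar iron. Include the *cpxR* deletions, because chelation can itself activate Cpx.

Fourth, compare growth in low-iron and iron-supplemented medium, with and without *vibF*. If removing siderophore synthesis cures a growth defect, suspect toxicity from retained siderophore rather than failed iron acquisition.

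Finally, match the claim to the pattern. If several targets stay elevated without CpxR, you have support for Fur derepression. If the others are flat and the *hutA* difference disappears, attribute it to Cpx and report no evidence of iron limitation in LB. Until then, say that *hutA* expression is increased, iron status is undetermined, and Cpx is the leading explanation.

My expectation rests on evidence limited to one strain background in mid-log LB, so let these controls decide for yours. Flat reporters would not exclude starvation in other media, or local iron loss from respiratory proteins, which remains only a proposed mechanism.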